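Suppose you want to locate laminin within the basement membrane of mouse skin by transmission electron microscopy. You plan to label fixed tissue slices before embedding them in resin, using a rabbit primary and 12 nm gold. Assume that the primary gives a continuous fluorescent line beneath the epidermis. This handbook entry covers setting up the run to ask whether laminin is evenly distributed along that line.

Most people would start with anti-rabbit gold alone. In mouse kidney cryosections, that approach gives very sparse glomerular basement membrane labeling with a rabbit antibody to agrin's C-terminal end, despite clear fluorescence. An intervening antibody reveals agrin's two layers there. If skin laminin shares the problem, missed protein would look like gaps.

1. Label neighboring slices in two ways, so that the tissue is comparable. After the primary, give one anti-rabbit gold. Give the other unconjugated goat anti-rabbit IgG as a bridge, wash, and add anti-goat gold.
2. Use IgG-free bovine serum albumin for all blocking, because anti-goat antibodies bind goat IgG and can recognize bovine IgG.
3. Include a no-primary control for each method, since each has its own background.
4. Count particles per length of basement membrane, so that unequal fields can be compared.
5. If both methods fail, test each conjugate on an exposed antigen with a rabbit primary, bridging where required. Replace failed reagents. If they work, reconfirm the primary by fluorescence and try smaller gold.
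6. If unbridged labeling shows a clear pattern above background, omit the bridge, which adds distance from the target. If only bridged labeling does, adopt it.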